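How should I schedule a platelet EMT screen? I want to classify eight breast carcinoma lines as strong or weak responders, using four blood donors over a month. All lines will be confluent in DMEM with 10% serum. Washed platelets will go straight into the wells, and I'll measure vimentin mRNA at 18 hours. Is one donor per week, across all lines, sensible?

Best answer: That blocking is fine, but every block shares one step, in which a reactive stimulus enters a new environment before finding its target. If it discharges there, each repeat understates the response, and averaging won't reveal the loss.

For washed platelets, the concern is DMEM's 1.8 mM calcium. It can reduce EMT gene induction, probably by permitting activation ahead of contact with tumor cells. Your weak category could include lines that respond well under better conditions.

Book a pilot before the four donor weeks. Immediately before platelets, add EGTA to 0, 1, 1.5, 2, 2.5 or 3.5 mM, with matching buffer and TGF-β wells. For 2 mM in a final 480 µL, use 9.6 µL of 100 mM stock. That roughly calcium-matched dose can boost vimentin induction, whereas over 3 mM can leave almost none. The evidence doesn't establish one optimum across lines, so check each. Pick doses that maximize platelet induction without disturbing attachment or controls, then run your donor blocks. Label a line weak only after this titration and a look at its baseline vimentin.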